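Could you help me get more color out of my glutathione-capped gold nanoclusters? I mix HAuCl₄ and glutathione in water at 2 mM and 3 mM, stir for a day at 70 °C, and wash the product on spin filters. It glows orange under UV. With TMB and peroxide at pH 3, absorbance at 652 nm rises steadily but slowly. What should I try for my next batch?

Bring the gold and glutathione mixture to about pH 10 before heating, using roughly seven equivalents of NaOH per gold. Your luminescence recipe sits near pH 2, and growth in base can give around thirty times the peroxidase-like activity with similar size and ligand content. A good glow does not establish good catalysis. Heat and wash as before, and keep the TMB reaction at pH 3, because neutral conditions slow it. The evidence is limited, so check the gain against an unadjusted batch, comparing blank-subtracted initial slopes at equal gold concentration.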